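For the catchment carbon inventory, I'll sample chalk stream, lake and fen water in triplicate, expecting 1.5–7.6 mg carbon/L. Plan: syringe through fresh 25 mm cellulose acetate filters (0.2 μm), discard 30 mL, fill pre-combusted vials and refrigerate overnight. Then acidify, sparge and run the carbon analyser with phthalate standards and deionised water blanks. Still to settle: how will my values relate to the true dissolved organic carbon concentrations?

The analyser responds to carbon dioxide produced by oxidising whatever carbon remains after acidification and sparging. It cannot distinguish natural organic matter from filter extractables or leftover bicarbonate, so water containing no organic carbon would still give a reading if either were present.

Cellulose acetate filters do release organic carbon, and unfiltered deionised water blanks would miss it. However, the soluble residues wash out mainly in the first portions of filtrate, and 30 mL through a 25 mm disc is a generous rinse, roughly 6–8 mL per square centimetre. To inflate the lowest sample by 10%, leaching would have to persist at 0.15 mg/L throughout collection. A rough expectation after that rinse is a few hundredths of a milligram per litre, comparable to ordinary blank variation. The rinse also helps saturate any sites that adsorb sample carbon. Passing deionised water through the same procedure would document the remainder.

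Inorganic carbon deserves attention because chalk water can hold roughly 50 mg/L, so leaving just 1% behind would add 0.5 mg/L. Acidification and sparging are designed for this, however. Its alkalinity of roughly 4–5 milliequivalents per litre is comfortably exceeded by usual acid doses, and a normal sparge at about pH 2 removes the carbon dioxide essentially completely. Checking the pH of one acidified chalk sample confirms the dose. Sparging also removes volatile organics, but these are ordinarily a negligible share in such waters.

The values should therefore closely match the true dissolved organic carbon concentrations, within ordinary analytical uncertainty of roughly 0.1–0.2 mg/L or a few percent, with the greatest relative uncertainty near 1.5 mg/L. Carbon-free water taken through the procedure should read close to the blank. The results can enter the inventory without a filter correction, described as non-purgeable organic carbon passing 0.2 μm.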